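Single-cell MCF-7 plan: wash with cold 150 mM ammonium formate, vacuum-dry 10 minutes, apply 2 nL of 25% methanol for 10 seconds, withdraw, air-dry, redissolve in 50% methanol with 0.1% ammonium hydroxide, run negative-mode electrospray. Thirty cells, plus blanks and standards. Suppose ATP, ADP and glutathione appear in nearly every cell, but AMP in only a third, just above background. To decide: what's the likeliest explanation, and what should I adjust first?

The amounts available in one cell set the scale. An MCF-7 cell of roughly 2 pL holds several femtomoles each of ATP and glutathione. In a well-energised cell, adenylate kinase keeps ADP at roughly a tenth of ATP and AMP at roughly a hundredth or less. That leaves hundreds of attomoles of ADP but only tens of attomoles of AMP, before transfer losses. A signal that small can easily straddle the detection limit, appearing in some cells and dropping out in others.

One possible concern is that 25% methanol extracts polar metabolites less well than water. To explain this pattern, however, it would have to leave AMP behind while recovering ATP and ADP, which are more highly charged and more polar. The droplet is still three quarters water and about a thousand times the cell's volume, so AMP is far below its solubility limit. Changing to pure water is unlikely to help much.

Another concern is nucleotide breakdown during washing, drying or ionisation. Extensive ATP breakdown would tend to raise AMP, so scarce AMP alongside consistent ATP argues against it. A little in-source fragmentation could still contribute to such a weak peak, because there is no separation before the spray. An ATP and ADP standard at cell-like amounts will show how much apparent AMP arises that way.

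The likeliest explanation is that AMP is naturally scarce and sits at the detection limit, so the positive third should not be read as a distinct subpopulation. Adjust sensitivity first by redissolving in the smallest volume that sprays stably, and use a narrow acquisition window or targeted MS/MS around m/z 346.06. Keep the extraction solvent, establish the detection limit with AMP standards in cell matrix, and record the missing values as below that limit.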